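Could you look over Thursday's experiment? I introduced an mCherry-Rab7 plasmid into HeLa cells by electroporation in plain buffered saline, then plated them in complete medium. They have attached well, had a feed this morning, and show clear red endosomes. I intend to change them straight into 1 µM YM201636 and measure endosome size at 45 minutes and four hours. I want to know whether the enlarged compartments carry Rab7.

Your direct medium change is fine. The thing to check with YM201636 after plasmid delivery is how the DNA got in. The drug can come out of solution in the presence of transfection reagents, which is why cells exposed to them are rinsed three or more times before treatment. You electroporated in saline, so these cultures never met such a reagent and can be dosed normally.

1. Photograph several fields before treatment, choosing healthy cells with modest expression, because abundant Rab7 can itself alter endosomes.
2. Prepare warm complete medium containing 1 µM inhibitor, plus a control with an equal amount of DMSO.
3. Aspirate once, add the appropriate medium, and note the time.
4. Collect paired fluorescence and transmitted-light images at both time points. Expect only a few small vacuoles at 45 minutes, so the later images will probably be easier to score.
5. Measure compartment diameters against the electroporated DMSO control, and record the fraction of vacuoles with an mCherry rim. Repeat with independently electroporated cultures.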